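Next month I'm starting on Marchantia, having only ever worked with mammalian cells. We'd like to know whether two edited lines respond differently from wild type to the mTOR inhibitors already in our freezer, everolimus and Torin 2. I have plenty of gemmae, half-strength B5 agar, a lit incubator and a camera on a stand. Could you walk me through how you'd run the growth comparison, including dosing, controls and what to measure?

I'd compare growth across Torin 2 doses, piloting on wild type first. Rapalogues often work poorly in plants, so try everolimus at 1 and 10 µM, with AZD8055 as your fallback.

- Add Torin 2 to agar at 50 °C, giving 0, 0.01, 0.03, 0.1, 0.3, 1 and 10 µM, all with 0.1% DMSO.
- Place four gemmae per genotype on every plate, using a wet sterile tip. Use parental wild type, four plates per dose and three independent runs.
- Seal with micropore tape and grow at 22 °C under continuous light, around 50 µmol/m²/s, without added CO2.
- Photograph with a ruler on days 0, 7, 10 and 14, and measure green area in Fiji.
- Pilot everolimus with daily photographs, checking for precipitate. Rapamycin's effect on Arabidopsis can fade within two days on plates, and everolimus might behave similarly. If daily proportional growth recovers to control rates, compare lines before that happens.

Normalise each line to its own DMSO control and compare IC50s across runs.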